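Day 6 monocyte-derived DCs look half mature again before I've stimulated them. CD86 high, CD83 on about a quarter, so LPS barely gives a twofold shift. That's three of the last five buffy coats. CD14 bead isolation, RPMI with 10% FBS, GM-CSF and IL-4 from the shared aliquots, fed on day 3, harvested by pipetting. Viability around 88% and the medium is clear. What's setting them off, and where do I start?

My first suspect is endotoxin or another stimulant in the shared cytokines or FBS, which clear medium doesn't exclude. Check whether the three bad runs share a lot or aliquot batch. Next come handling, especially vigorous pipetting followed by replating, and donor variation or buffy coats held too long.

Split your next donor four ways, crossing current and fresh cytokines with current and different low-endotoxin FBS, all in fresh RPMI. Seed at 1 million per ml with about 50 ng/ml GM-CSF and 20 to 50 ng/ml IL-4. On day 6, stain one well of each immediately, and compare replated and undisturbed wells on day 7.

If maturation follows a reagent, replace it and keep your own single-use aliquots. If it appears only after replating, differentiate in the assay plate and add LPS directly. Harvesting is unlikely to explain CD83 on cells stained straight away on ice. If every condition is high, replace the isolation buffer, especially its BSA, test for mycoplasma, and use blood less than 24 hours old. Serum-free DC medium is a good fallback.

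Judge success by CD83 below about 5 to 10%, with a clear rise after 100 ng/ml LPS, since immature cells already express CD86. Use Fc block and a viability dye, and freeze spare monocytes so you can retest the same donor.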